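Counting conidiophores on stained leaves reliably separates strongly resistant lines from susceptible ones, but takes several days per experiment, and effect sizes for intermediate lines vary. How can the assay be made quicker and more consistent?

I would switch routine scoring to spores washed from leaves and tighten up the inoculation. Washing removes the clearing, staining and most of the microscopy, while uneven dose and spore quality are the likeliest reasons that intermediate lines vary.

Assuming powdery mildew on Arabidopsis or a similar host, use source plants infected 10 to 14 days earlier, and shake off old conidia the day before. Inoculate plants of the same age together through a settling tower with a mesh top, randomising their positions. Check deposition on slides and germination on a spare leaf the next day. Run one pilot at about 5, 20 and 50 spores per square millimetre and keep the dose that best separates your intermediates, because heavy inoculum can swamp partial resistance. For Arabidopsis lines that develop necrosis several days after infection, also try about 100, since sparse inoculum can delay that response and may hide their resistance.

Harvest at about seven days, before the susceptible control saturates. Weigh roughly 0.5 g of comparable leaves straight into a tube, vortex for a fixed 30 to 60 seconds in 5 ml of 0.02% Tween 20, and count at least 100 spores where possible in a haemocytometer. Remix just before loading, as conidia settle quickly. Normalise to leaf area instead if the lines differ much in leaf thickness or necrosis. A few dozen samples can be scored in a day.

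Use six to eight independent plants or pools per line in each of three runs, with susceptible and intermediate standards in every tray. Analyse log counts with run and tray as blocks. When effects vary between experiments, extra runs help more than extra counts per plant. Compare against your existing assay once before switching.

Fungal DNA qPCR against a plant gene is better when you want to freeze samples and process them in batches, though it measures biomass rather than sporulation. Photographs scored for mildew coverage are quickest for large screens but miss subtle differences. Where you still need conidiophore counts, use coded samples and score five to ten isolated colonies per plant, spreading the effort over more plants. At heavy doses colonies merge, so count per square millimetre instead.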